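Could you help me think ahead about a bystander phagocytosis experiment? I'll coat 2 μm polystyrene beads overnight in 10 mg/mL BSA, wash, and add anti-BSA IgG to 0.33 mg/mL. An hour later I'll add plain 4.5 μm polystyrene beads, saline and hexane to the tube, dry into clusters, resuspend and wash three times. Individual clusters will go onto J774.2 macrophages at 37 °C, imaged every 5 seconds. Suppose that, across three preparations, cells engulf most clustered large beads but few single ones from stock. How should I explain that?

A bystander assay relies on the bystander staying free of opsonin. Adding antibody to a mixture achieves that when the other particles are cells or blocked beads, which retain little IgG unless they carry its antigen. Plain polystyrene lacks this property. It adsorbs proteins rapidly and almost irreversibly, which is how the small beads acquired their BSA.

Here the wash comes before the IgG is added, and none follows until the clusters have formed. The bare large beads therefore enter a tube containing free antibody, nominally 0.33 mg/mL. Each has about 64 µm² of surface and needs roughly 0.2 pg for a monolayer, so even ten million beads would need only about 2 µg. Just 100 µL of the mixture contains 33 µg, and much less than a monolayer can trigger Fc receptors. The small beads are unlikely to exhaust that supply, drying concentrates it onto the surfaces, and three washes will not strip it off. Hexane may denature some, but cannot be expected to inactivate it on the large beads while sparing the small ones.

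Single beads from stock never encounter antibody, solvent or drying. Their poor uptake therefore cannot show that attachment to a coated neighbour is what matters. True co-engulfment remains possible, but would look much the same in these movies.

The likeliest explanation is that the large beads became IgG-coated during preparation and were eaten as ordinary Fc receptor targets. To test bystander uptake, the small beads should be washed free of unbound IgG before mixing, and the large beads blocked with something other than BSA, which would bind the antibody. Fluorescent anti-IgG staining of finished clusters should confirm that the large beads remain negative. The appropriate comparison is then single large beads recovered from the same preparation, alongside clusters made without IgG.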